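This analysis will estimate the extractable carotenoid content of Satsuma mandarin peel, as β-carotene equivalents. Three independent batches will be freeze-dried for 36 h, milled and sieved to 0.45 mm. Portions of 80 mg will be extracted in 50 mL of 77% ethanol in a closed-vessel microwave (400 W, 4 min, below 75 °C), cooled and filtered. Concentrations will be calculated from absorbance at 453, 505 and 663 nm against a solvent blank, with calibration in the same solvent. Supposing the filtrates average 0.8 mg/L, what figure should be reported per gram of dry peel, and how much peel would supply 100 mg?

Carotenoids are sensitive to heat and oxygen, so the microwave step could in principle lower the reading. Substantial loss, however, generally needs higher temperatures or much longer exposure than four minutes below 75 °C. The 80 mg of powder is dispersed in 50 mL of solvent, which absorbs nearly all the energy and limits local overheating, and the vessel is closed. Some trans-to-cis isomerisation may occur, but those isomers still absorb strongly near 453 nm. Any loss is likely to be too small to alter an estimate of this precision, and no correction will be applied.

A filtrate concentration of 0.8 mg/L in 0.050 L corresponds to 0.040 mg of carotenoid. Dividing by 0.080 g of peel gives 0.50 mg/g. The calculation will be made separately for each of the three batches, and their mean and standard deviation will be reported with the extraction conditions. The figure is expressed as β-carotene equivalents because absorbance sums the peel's mixed pigments, including its abundant xanthophylls.

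The reported content will therefore be **0.50 mg of extractable carotenoids, as β-carotene equivalents, per gram of dry peel**. At the same extraction yield, supplying 100 mg would take **about 200 g of freeze-dried peel**.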